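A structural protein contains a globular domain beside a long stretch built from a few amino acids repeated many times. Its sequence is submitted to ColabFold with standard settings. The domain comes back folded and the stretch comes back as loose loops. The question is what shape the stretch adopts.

Calling the stretch disordered could mistake a failed search for biology.

1. AlphaFold2 draws structural information from aligned sequences.
2. ColabFold collects these with MMseqs2, which can miss repeats, probably by suppressing compositionally biased matches.
3. Unaligned repeats tend to emerge as coil, so coil alone is ambiguous.
4. Therefore, calculate depth(i), the number of sequences without a gap at position i.
5. Where depth collapses, search the unmasked sequence with Jackhmmer, which may find hundreds of times more sequences, and repredict from that alignment.

If depth rises and one topology recurs, you have a candidate for experimental testing.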